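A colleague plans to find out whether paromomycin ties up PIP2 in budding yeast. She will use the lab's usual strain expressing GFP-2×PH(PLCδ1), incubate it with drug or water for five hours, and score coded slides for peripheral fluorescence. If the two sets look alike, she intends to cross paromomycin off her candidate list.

Review: That rule would also eliminate neomycin, which visibly reduces peripheral labeling only once PIP2 has been partly lowered. Paromomycin may or may not share this behavior.

She should lower PIP2 by inducing myristoylated p110α, include a kinase-dead partner, and expose both to water, paromomycin or 5 mg/mL neomycin. Each strain's live cells need their own water baseline.

Lost labeling would not demonstrate sequestration. Perhaps the probe normally outcompetes neomycin, or perhaps depletion makes cells leakier or frailer. I recommend adding both strains before anything is crossed off.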